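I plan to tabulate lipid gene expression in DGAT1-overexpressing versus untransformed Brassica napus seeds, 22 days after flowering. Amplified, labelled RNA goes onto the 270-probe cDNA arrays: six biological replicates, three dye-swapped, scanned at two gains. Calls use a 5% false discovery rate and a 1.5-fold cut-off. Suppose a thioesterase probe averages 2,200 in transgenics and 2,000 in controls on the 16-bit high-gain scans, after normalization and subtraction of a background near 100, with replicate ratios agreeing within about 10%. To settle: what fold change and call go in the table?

I picture a thioesterase transcript in a seed 22 days after flowering, being made and degraded as oil synthesis gets under way. When the silique is picked, its supply of sugar stops and wound responses begin. A long, warm wait could shift its abundance, but a few minutes before freezing should do little, and both genotypes experience the same handling. Once frozen, it stays as it was. Erasing a real 1.5-fold difference would take a substantial, genotype-dependent change during collection, and nothing here suggests one.

The transcript is then copied, amplified and labelled. Its sequence may amplify better or worse than others, but that preference applies in both samples and largely cancels in the ratio. The dye swaps deal with unequal labelling.

Finally, its labelled copies reach the probe. Could too few bind to be seen, so that "unchanged" really means "undetected"? That would worry me if the signal were within a few times background. Here the net values are about twenty times background, and far below the scanner's ceiling of 65,535, so neither limit is flattening the ratio. Even a background error of a full 100 units would move it by only about 0.005. For a true 1.5-fold change to appear as 1.1, about 80% of the control signal would have to be unchanging nonspecific binding, which I have no reason to suspect. With replicates agreeing within about 10%, a rise to 3,000 would have been obvious.

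I would enter 2,200 divided by 2,000, or 1.10-fold (log2 ratio about 0.14), with the call "detected, not differentially expressed". It misses the 1.5-fold cut-off even if the tight replicates make the small difference statistically significant.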